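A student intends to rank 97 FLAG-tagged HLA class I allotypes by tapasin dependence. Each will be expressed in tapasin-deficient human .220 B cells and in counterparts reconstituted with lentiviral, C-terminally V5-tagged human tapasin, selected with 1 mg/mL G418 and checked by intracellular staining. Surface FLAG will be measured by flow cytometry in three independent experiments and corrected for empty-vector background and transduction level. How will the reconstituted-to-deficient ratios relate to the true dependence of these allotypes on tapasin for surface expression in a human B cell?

I'll follow a heavy chain from its synthesis. It enters the endoplasmic reticulum, binds β2-microglobulin, and either acquires a stabilizing peptide and reaches the surface or is retained and degraded. Tapasin changes that split, so surface FLAG captures the outcome of interest.

Could tagged tapasin change the split incorrectly? A C-terminal V5 can mask its dilysine retrieval signal, letting some escape the endoplasmic reticulum. However, the luminal regions that bind class I and ERp57 remain intact, as does the transmembrane segment that binds TAP and helps retain it. Even soluble tapasin can restore much class I surface expression. Leakage would have to leave too little tapasin for loading, which I think unlikely with continuous lentiviral expression and staining that confirms the protein is present. Any modest shortfall would mainly compress the highest ratios.

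At the cytometer, highly dependent allotypes leave little signal in deficient cells, so background subtraction makes their ratios less precise. That could swap close neighbours, but would not make them look independent.

I expect the ratios to track true tapasin dependence well, lying near one for independent allotypes and rising many-fold for dependent ones. The student can use the ranking as planned, treating exact fold values as specific to this system and near-background allotypes as jointly highly dependent.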